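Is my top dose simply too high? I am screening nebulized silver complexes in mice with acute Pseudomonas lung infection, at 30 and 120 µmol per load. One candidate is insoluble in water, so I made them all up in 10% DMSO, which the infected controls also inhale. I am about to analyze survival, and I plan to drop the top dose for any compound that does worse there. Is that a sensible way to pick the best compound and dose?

Don't drop a dose on those data alone. In 10% DMSO, water-soluble silver complexes can apparently lose most or all of the protection that a high dose would give in water. Your controls capture the solvent's own effect, but cannot show what it does in combination with a drug. The evidence is sparse and offers no correction factor, so you need a direct comparison.

Repeat the soluble candidates in sterile water at both doses. In the same experiment, give them in DMSO as bridging arms, favoring 120 µmol if you cannot afford both. Use the lowest DMSO percentage that keeps your insoluble candidate's top dose dissolved, include that candidate, and give each vehicle its own infected sham.

Take each arm's survival minus that of its sham. Then, dose by dose, subtract the water benefit from the DMSO benefit and calculate a confidence interval. Also test a dose-by-vehicle term, remembering that small groups can miss a real interaction.

If vehicle matters, rank within vehicles only. Should the insoluble candidate do worse at 120 µmol, check its toxicity to airway cells and consider a DMSO-free formulation before giving up on it.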